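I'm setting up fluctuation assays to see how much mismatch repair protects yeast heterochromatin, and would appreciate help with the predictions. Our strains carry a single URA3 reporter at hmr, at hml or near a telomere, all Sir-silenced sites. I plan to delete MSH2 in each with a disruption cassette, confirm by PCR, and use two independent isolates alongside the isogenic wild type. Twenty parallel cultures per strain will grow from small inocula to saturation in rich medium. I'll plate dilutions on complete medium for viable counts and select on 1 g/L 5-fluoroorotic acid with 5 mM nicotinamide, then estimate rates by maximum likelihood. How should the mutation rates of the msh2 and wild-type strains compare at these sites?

Nicotinamide appears only in the selection plates, so mutations accumulate while URA3 is silenced, and derepression then kills cells whose gene is intact. This measures heterochromatic mutation provided the msh2 strains keep their silencing during growth. They should, since Msh2 is a mismatch recognition protein and is not needed to assemble Sir chromatin. Occasional mutations in silencing genes would affect far too few cells to matter.

Expect clearly higher rates in msh2 than in wild type at all three sites, roughly tenfold to a few tens of times, with the two isolates agreeing. Twenty cultures will readily resolve that, and each site's ratio estimates how strongly mismatch repair protects it.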